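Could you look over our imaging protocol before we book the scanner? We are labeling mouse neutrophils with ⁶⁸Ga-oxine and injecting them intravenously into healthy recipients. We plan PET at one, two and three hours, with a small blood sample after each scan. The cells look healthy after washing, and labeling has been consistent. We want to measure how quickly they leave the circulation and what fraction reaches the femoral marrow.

Give deferiprone, 26 mg/kg by gavage, 30 minutes before the cells. Neutrophils that die release gallium, which circulates and reaches bone, inflating both measurements. Controls only reveal this background, whereas chelation gets much of it excreted, apparently without stripping live cells. Dosing runs three times daily until the last scan, so your short session needs only the first dose. Keep an unchelated group for comparison. Evidence is limited, so check that your neutrophils retain label equally in deferiprone and buffer. If you switch to ⁸⁹Zr, use intramuscular deferoxamine instead.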